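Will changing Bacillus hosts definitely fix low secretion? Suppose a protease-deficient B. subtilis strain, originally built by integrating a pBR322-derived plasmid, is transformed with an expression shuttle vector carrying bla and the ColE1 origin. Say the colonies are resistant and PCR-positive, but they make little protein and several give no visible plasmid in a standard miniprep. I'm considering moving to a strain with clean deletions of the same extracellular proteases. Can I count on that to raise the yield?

Resistant, PCR-positive colonies can arise without any free plasmid. A host built by plasmid integration can retain E. coli vector DNA, and primers within that DNA give a band even before transformation. B. subtilis also recombines homologous sequences, so your vector may enter the chromosome, bringing its marker and your gene with it. If you stay with this host and rely on selection and PCR, you could bank such a clone unknowingly.

But no, you cannot count on a higher yield. A host without vector remnants removes that source of shared sequence, yet a yield advantage from switching isn't established. Neither is the frequency of integration. Your low output could instead come from the signal peptide or protein folding.

I would work in this order.

1. Compare the host's construction history with your vector map, paying particular attention to the selection marker.
2. Try your screening primers on untransformed cells and replace any that give a band. Insert primers establish presence only.
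3. Repeat the minipreps on several clones, first incubating the cells for 30 minutes at 37 °C in resuspension buffer containing 1 mg/ml lysozyme. Poor lysis can also give an empty prep.
4. Run each prep uncut and digested alongside the original vector. Look for free plasmid and all the predicted fragments. Allow a day or two, and remember that an integrated copy could still coexist with free plasmid.
5. If many clones lack or lose the plasmid, try the new host first. KO7A is one workable choice that supports plasmid recovery and secretion. It lacks the same eight extracellular proteases as WB800, but retains ispA and carries a hygromycin marker.
6. Measure secretion in verified clones. If it remains poor, investigate the signal peptide and folding.

If a current clone proves both verified and productive, keep it. Otherwise, start the next round in the host without remnants and measure its yield before scaling up.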